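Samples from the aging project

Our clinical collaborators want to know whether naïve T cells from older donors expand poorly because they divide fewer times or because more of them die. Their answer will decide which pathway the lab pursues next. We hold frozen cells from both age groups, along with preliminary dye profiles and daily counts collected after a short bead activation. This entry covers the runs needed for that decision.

Most people would first block IL-2 and add nothing, to equalize donors. The resulting death makes late division estimates unreliable, so supply IL-2 with the blockers.

1. Give labeled cells 42 hours with anti-CD3/CD28 beads (1:1) and 100 U/mL IL-2 to standardize activation. Remove beads, wash twice, and count for a baseline.
2. Replate with 5 µg/mL MQ1-17H12, 1 µg/mL basiliximab, and **31.6 U/mL IL-2**. This exceeds neutralizing capacity, yet with IL-2 and CD25 both blocked it maintains survival without extending division.
3. Run antibodies-only and plain-medium wells to reveal the effects of added and secreted IL-2.
4. Count live cells per generation i daily for four days. Use C_i = N_i/2^i to undo doubling, ΣC_i for survival, and maximum Σ(i × C_i)/ΣC_i to compare division.
5. Pilot both age groups, because the doses have single-laboratory support. Require better late survival with unchanged division and Myc decay. Cut the IL-2 if division rises.
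6. Compare survival across all conditions, because treatment can mask production differences. If only plain medium separates the groups, measure supernatant IL-2 and surface CD25.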